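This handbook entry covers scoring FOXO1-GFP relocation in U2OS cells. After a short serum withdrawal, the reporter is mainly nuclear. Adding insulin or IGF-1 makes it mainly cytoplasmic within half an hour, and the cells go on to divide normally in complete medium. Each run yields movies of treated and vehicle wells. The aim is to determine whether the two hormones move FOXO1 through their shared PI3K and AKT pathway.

1. Read the shift as regulated relocation. Death-inducing treatments can release nuclear proteins nonspecifically and require a related nuclear protein as a comparator under each condition. These cells receive survival signals and keep dividing, so that control is unnecessary.

2. Subtract background and divide cytoplasmic fluorescence by total cellular fluorescence, because reporter expression varies between cells.

3. Compare each hormone with vehicle at matching times to account for handling.

4. Repeat with PI3K and AKT inhibitors separately. Loss of both hormone responses supports the shared pathway.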